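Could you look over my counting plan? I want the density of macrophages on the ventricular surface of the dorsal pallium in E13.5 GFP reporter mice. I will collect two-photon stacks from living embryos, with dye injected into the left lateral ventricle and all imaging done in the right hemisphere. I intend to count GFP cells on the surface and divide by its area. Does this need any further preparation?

Your counts come from living embryos, so the ventricular surface is never cut, mounted or washed. Macrophage numbers at this site become misleading in slide-mounted cryosections, which give low counts and displaced cells, and in bare tissue stained free-floating, which comes out patchy. Staining thick slices inside agarose is useful when fixed tissue has to stand in for life. You are observing the living arrangement directly, so it would add nothing here.

Your choice of side is also right. Macrophages occasionally clump in an injected ventricle, and you are imaging the other hemisphere.

Choose fields by consistent anatomical landmarks, and extend each stack through the ventricular surface into the lumen. Make sure cells are clearly resolved at that depth, and repeat any stack blurred by movement. Mark each cell body in three dimensions so that you count it once, then divide by the area of the traced surface. Average the fields within each embryo and treat embryos as your replicates. Go ahead with the two-photon counts as planned.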